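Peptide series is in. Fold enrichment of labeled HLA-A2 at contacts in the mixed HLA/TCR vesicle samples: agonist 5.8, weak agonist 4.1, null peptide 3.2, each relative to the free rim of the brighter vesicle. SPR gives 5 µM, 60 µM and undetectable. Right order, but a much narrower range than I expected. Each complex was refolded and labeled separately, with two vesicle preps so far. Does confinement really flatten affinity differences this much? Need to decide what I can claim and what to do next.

I wouldn't blame confinement yet. Refolded, labeled class I MHC can bind itself across vesicles and enrich without TCR, so your null's 3.2 suggests you're including HLA vesicles stuck to each other. A nonbinder should give about 1 at a true HLA/TCR contact, and simple overlap of two HLA vesicles gives up to 2. Separate refolds could also differ in stickiness. For now, claim only a preliminary ranking consistent with SPR, and don't subtract the null.

Image each HLA population alone at the same loading, and check existing contacts for two fluorescent rims. Divide by the sum of both background-subtracted rims, so overlap reads as 1. Self-binding needn't disqualify a batch, and may be native or preparation-related. To check, repurify by size exclusion, add excess peptide and compare mostly unlabeled protein.

Then mark the TCR vesicles with a lipid dye and score only mixed pairs, using matched densities, a TCR-free control and three or more preparations. If the null drops to 1 but the agonists stay close, lower the TCR density to test for saturation.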